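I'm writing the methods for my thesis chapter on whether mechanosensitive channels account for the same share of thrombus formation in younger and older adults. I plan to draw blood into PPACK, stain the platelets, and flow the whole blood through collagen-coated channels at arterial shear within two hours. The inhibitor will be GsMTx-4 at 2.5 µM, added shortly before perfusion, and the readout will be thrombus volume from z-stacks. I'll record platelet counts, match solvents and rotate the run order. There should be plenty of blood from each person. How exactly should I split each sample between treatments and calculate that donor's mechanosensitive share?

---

Would a simple split between vehicle and GsMTx-4 do? I first check the handling. PPACK preserves physiological calcium, which suits a study of calcium entry. Two hours is reasonable. Matched solvents and rotated order cover dilution and drift. Each donor supplies their own baseline, which softens differences in platelet count.

Does the peptide remove only mechanosensitive entry? That is less certain. It works by entering the lipid bilayer, so it could disturb other channels too. Which one would matter here? I think of P2X1, the ATP-gated calcium channel that supports thrombus growth on collagen at high shear. It often desensitizes in washed platelets. In fresh whole blood, nucleotidases help keep it responsive. If the peptide dampens it, I would count that loss as mechanosensitive. An age difference in ATP signaling could then pass for the effect I am seeking.

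Can I separate the two? Yes, largely, by testing the peptide with P2X1 already blocked. I am unsure how large the overlap is, but blood is plentiful and the check is cheap.

So I would split each sample into four equal aliquots: vehicle, GsMTx-4, the P2X1 antagonist NF449, and both drugs. I would run each in duplicate with identical incubation times. My one preliminary step would be to confirm that the NF449 dose abolishes P2X1 responses in plasma while sparing ADP responses.

What is the share? Using each donor's mean volumes, I would subtract the volume with both drugs from the volume with NF449 alone. I would divide by the vehicle volume and multiply by 100. Beside it, I would report the conventional figure, vehicle minus GsMTx-4, divided by vehicle. Agreement would suggest little overlap. A gap could mean an unintended drug action or cooperation between the pathways.

I would compare ages on the first figure, calling it the GsMTx-4-sensitive share independent of P2X1.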